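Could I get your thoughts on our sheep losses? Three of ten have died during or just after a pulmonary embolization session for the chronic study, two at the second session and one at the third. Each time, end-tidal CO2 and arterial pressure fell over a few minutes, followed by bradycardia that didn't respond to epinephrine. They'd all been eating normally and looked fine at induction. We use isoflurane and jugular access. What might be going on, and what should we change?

This sounds most like acute right ventricular failure from more embolic load than the remaining lung could accept. Output and end-tidal CO2 fall, hypotension starves the strained ventricle of coronary flow, and bradycardia is the terminal event. Deaths at later sessions fit, because earlier emboli use up reserve while the sheep still looks well.

I'd pause, review the losses with your veterinarian, and make these changes:

- Measure pulmonary pressure, right atrial pressure and output before every session. Defer if atrial pressure exceeds about 12 to 15 mmHg or echo shows poor right ventricular function.
- Halve the aliquots from session two, wait five minutes between them, and dose to response.
- Stop if mean pulmonary pressure reaches about 40 to 45 mmHg, output falls 20%, or end-tidal CO2 keeps sliding. Falling pulmonary pressure with rising atrial pressure means the ventricle is failing, so don't mistake it for room to give more.
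- Reduce isoflurane with an opioid or ketamine, and keep mean arterial pressure above 70. Avoid xylazine, which can cause hypoxemia and pulmonary edema in sheep.
- Have norepinephrine connected and start at 0.05 to 0.5 micrograms/kg/min at the first decline, adding dobutamine at 2 to 5 micrograms/kg/min if output stays low. Give 100% oxygen and avoid large fluid boluses, which distend the ventricle further.
- Recover them sternal on oxygen, with pressure monitoring for an hour.

The next possibility is a pulmonary reaction to the material, since sheep have very reactive intravascular macrophages. Suspect this if a tiny dose causes a pressure surge with higher airway pressures. Use washed, endotoxin-free material and consider flunixin pretreatment. Hypercapnia from rumen distension can also contribute, so check gases and decompress.

To separate these quickly, compare doses and traces from the three deaths with the survivors', and check any necropsies for central obstruction or marked edema. If instability continues, embolize one lobar branch at a time, with sessions two weeks apart.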